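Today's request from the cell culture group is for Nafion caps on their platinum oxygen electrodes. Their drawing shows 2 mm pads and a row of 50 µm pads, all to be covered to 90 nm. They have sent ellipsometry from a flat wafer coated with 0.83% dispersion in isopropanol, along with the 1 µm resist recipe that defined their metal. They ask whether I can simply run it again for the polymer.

Their metal landed as a solid, whereas my polymer will arrive as about 99.7% solvent by volume. Dividing 90 nm by the remaining 0.003 gives 30 µm of dispersion. Against that, the apparent tenfold clearance means little. I want the resist to break the surface while the liquid can still part, or the caps may be tied to a sheet that peels away.

So I am starting at 15 µm, using a resist made for thick coats. I will keep their dilution, spin for eight seconds at 1000 rpm, and cure by convection at 120 °C for 20 minutes. I still need to find stripping conditions on scrap material baked the same way.

The 50 µm row worries me. Those pads are only about three wall heights wide, and the modest experience behind this process stops at millimetre features. I will put both sizes on the test piece, count survivors and bridges, and scan for raised edges before promising anything.

I also cannot rely on their ellipsometry, because a well may keep extra liquid. I will measure the caps themselves and dilute further if they are too thick or connected over the walls.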